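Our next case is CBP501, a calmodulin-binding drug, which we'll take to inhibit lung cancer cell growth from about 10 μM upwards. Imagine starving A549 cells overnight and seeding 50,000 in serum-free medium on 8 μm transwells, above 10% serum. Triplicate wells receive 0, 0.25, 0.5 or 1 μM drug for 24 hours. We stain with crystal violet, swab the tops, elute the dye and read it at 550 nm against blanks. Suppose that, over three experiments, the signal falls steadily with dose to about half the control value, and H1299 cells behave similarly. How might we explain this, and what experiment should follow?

Fewer stained cells underneath could mean less movement or fewer living cells, so I start with toxicity. The top dose is tenfold below where growth inhibition begins. Starvation and serum-free medium could sensitise cells or increase free drug, but explaining this result would take loss of about half the cells within 24 hours, with effects starting some fortyfold below that threshold. With serum diffusing up from below and two lines agreeing, I think that unlikely. Reduced proliferation is similarly a poor explanation at these doses.

Could the handling create the trend? Crystal violet stains the membrane as well as cells, but blanks account for that, and submicromolar drug should not appreciably alter dye binding or absorbance. Swabbing and elution add scatter without following dose. Drug adsorption to plastic would, if anything, understate potency. Weaker attachment could reduce crossing or let cells wash away, but would more plausibly be part of an effect on motility than a separate artefact.

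My reading is that CBP501 inhibits serum-directed migration at concentrations below those affecting growth. Calmodulin inhibition is a plausible, though unproven, explanation, since calmodulin regulates myosin light-chain kinase, adhesion turnover and growth factor signalling. These uncoated membranes do not measure invasion, so I would next run the same doses through Matrigel-coated transwells in both lines, expecting a similar decline. Alongside, I would count viable attached cells under matching starvation conditions. A structurally unrelated calmodulin antagonist and myosin light-chain phosphorylation could then test the mechanism.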